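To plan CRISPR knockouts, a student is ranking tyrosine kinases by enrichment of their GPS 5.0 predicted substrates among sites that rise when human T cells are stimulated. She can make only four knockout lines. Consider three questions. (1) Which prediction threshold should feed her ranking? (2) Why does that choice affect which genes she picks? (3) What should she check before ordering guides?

1. Start at the 15% false-positive rate, compare 9% and 4%, and keep the adequately covering cutoff where fewest kinases have a partner with Jaccard index (intersection over union) of about 0.5 or more.

2. Tightening makes these tyrosine models overlap more, even between distant relatives, so a bystander could rank beside the responsible kinase.

3. She should check whether sites listed in more databases receive more kinases at 4%. Top scores may gather on well-studied sites, although this cause is unproven. Kinases that remain overlapping form one candidate group.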